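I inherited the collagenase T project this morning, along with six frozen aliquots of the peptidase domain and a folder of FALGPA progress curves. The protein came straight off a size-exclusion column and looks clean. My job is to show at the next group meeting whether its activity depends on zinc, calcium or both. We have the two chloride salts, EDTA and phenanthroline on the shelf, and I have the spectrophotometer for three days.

I should strip with EDTA and restore zinc and calcium together. Phenanthroline tempts me because it would leave calcium alone, but overnight exposure takes away about half the activity for good, whichever metals I supply afterwards.

That means 10 mM EDTA tonight at 4 °C, plus a mock. Tomorrow I'll desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Portions of each, at 0.1 mg/ml, get nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for half an hour in the cold. Then I'll dilute tenfold into matching assay buffers, fit substrate curves and scale Vmax to the doubly supplemented mock.

I mustn't panic when the stripped protein still cuts. Some molecules may shield their metals until substrate arrives, so I'll get my floor from an assay containing 1 mM EDTA. Success would be about a fourfold lift with the pair and hardly any with either alone.

Not every lab sees this pattern, so one aliquot goes to checking both chelators with all four additions.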